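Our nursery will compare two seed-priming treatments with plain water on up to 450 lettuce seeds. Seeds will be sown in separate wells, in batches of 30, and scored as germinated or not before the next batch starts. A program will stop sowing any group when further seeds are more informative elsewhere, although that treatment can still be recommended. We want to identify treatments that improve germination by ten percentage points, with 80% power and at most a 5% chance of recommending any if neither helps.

Each group will receive a Beta(1 + germinated, 1 + ungerminated) posterior. P is the probability of the likeliest answer about which treatments beat water by the margin. For each permitted set of continuing groups, gain is the updated P, averaged over beta-binomial predictions for the next batch, minus the current P. The set with the largest gain continues.

A fixed-size error calculation is insufficient, because this dropping rule can add false recommendations even when all 450 seeds are sown. A poor start for water, left uncorrected, would flatter both treatments. That explanation is likely but untested, so we will estimate the error directly.

We will first confirm that a simulated single-stage experiment has adequate power and error to spare, revising its size otherwise. Next comes the essential adjustment. With dropping enabled, equal germination rates and the total fixed, we will add 30 seeds at a time to the first stage until familywise error is at most 5%.

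We will then check power, storing each stage's gains and decisions under both scenarios. Last, we will select the largest gain threshold for stopping that preserves both targets, and validate it on new simulations.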